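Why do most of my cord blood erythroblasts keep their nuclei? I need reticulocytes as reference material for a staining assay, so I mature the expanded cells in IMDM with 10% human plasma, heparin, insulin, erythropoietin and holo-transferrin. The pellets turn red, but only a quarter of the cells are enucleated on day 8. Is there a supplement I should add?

**Best answer:** Try replacing the IMDM itself. Its salts and nutrients differ from blood's, and it can restrict maturation despite your plasma. Use human plasma-like medium (HPLM), which needs only 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL erythropoietin. Feed on days 3 and 6. With adult cells, expect roughly double the day 8 enucleation, plus more cells. Cord cells also mature in HPLM, but their gain is less certain, so split at least three donors' cultures between both bases, keeping everything else identical, and compare reticulocytes per cell seeded.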